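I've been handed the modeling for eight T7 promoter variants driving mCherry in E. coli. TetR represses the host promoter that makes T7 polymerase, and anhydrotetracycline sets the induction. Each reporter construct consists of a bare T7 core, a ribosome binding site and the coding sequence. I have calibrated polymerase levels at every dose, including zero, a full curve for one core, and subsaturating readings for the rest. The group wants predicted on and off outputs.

Do I need anything beyond an activation curve? When a repressor binds an operator at a T7 promoter, some output persists however much repressor is supplied. That residue grows with polymerase level divided by the core's activation constant, and I would need an extra term, δT/K_A, with δ fitted for that operator arrangement.

But these cores are bare. TetR acts one step earlier, on the polymerase gene, and has nowhere to bind at the reporter. All it changes is the polymerase level T, which has been calibrated even without inducer. There is no repressed T7 promoter here and no δ to estimate.

So I'll use the usual Hill function, G = β + αx^m/(1 + x^m), with x = T/K_A. A control lacking polymerase will give me background β. I'll fit α, m and the reference K_A to the full curve, then solve for the other seven K_A values from their readings. Entering the induced and uninduced values of T gives the on and off predictions, which I'll compare with measurements on a log scale.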